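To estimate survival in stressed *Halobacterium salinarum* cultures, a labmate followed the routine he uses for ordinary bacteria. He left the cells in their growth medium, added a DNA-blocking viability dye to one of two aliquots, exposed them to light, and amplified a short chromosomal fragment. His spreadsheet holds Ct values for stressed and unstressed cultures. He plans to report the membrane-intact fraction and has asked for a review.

These values probably overstate survival. High salt weakens propidium monoazide (PMA), the S-layer apparently limits its entry, and short fragments often escape blocking. Simply diluting the medium could lyse live cells.

He should repeat the assay with sucrose-supported spheroplasts and a long amplicon. Together these should suppress dead cells by over 10 cycles while sparing the live signal. He can expect only about 6 without EDTA, or 3 with a 100 bp fragment.

1. Prepare live controls and controls killed at 70°C for 10 minutes. Reserve sample aliquots for colony counts and live/dead microscopy.
2. Spin down the cells and gently take them up in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. Never use less salt.
3. Add 5 µl of this buffer containing 0.5 M EDTA, for 5 mM final. Use 20 mM for biofilms.
4. Inspect the live control after 10 minutes, and increase EDTA if rods remain. Heat-killed cells are round regardless.
5. Make two 0.25 ml portions and bring one to 50 µM PMA, or 100 µM for biofilms. Leave both in the dark for 10 minutes, shaking occasionally.
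6. Place both in a 24-well plate, 0.5 cm from 470 nm LEDs inside a foil-lined box. Illuminate for 40 minutes on ice with gentle shaking, using the controls to adjust exposure.
7. Vortex 5 µl with 45 µl water for one minute. Use 1 µl per 10 µl qPCR, targeting about 580 bp.
8. Calculate ΔCt = Ct(with PMA) − Ct(without PMA). Live controls should be near zero and killed controls at least 10. Given efficient amplification, the intact fraction is approximately 2^−(ΔCt − live ΔCt).
9. Calibrate with 0, 25, 50, 75, 90, 99, 99.9 and 100% killed cells.

He should report modest mortality as ranges, since losing half moves Ct by just one cycle. Support comes from a single strain, and the reserved aliquots will help reveal whether spheroplasting damages his stressed survivors. Dead cells with unbroken membranes will still register as alive.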